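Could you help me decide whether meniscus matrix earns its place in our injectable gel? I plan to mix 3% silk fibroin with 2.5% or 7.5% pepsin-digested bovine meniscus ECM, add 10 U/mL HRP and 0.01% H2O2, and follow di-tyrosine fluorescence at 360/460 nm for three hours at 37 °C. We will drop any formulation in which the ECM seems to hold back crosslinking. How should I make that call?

Run both ECM concentrations alone with HRP and peroxide, and zero each curve where its early fall ends, about ten minutes in. This ECM loses fluorescence once both reagents arrive, which starting readings and peroxide-free wells miss, so ordinary subtraction could suggest inhibition. Record each drop. Zero silk alone and the blends at their first readings, then compare each blend with its summed components. This zeroing, whose accuracy against ordinary subtraction is untested, raises the sum by the drop. Reject a formulation on these curves only if its shortfall exceeds that drop by more than replicate scatter.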